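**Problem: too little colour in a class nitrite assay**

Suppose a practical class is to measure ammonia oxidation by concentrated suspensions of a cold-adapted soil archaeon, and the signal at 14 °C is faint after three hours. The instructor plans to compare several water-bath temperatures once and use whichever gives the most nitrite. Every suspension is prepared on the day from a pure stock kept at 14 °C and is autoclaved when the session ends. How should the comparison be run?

**Assessment.** A single comparison is the right test. Choosing the fastest first incubation causes trouble when the result is taken as a temperature for continued growth, because a cold-adapted soil archaeon can make nitrite quickly at a temperature where it then slows with each transfer. Here, every suspension comes from the 14 °C stock and is discarded the same day. No warmed cells found another culture, and three hours of activity is exactly what the class needs.

**Procedure.**

1. Prepare one suspension at the cell density the students will use, in the usual medium with 1 mM ammonium. Use fresh medium so that nitrite from the stock does not swamp the signal.
2. Mix it and dispense equal volumes into triplicate tubes for each bath. Settings of 14, 18, 21, 24 and 28 °C make a convenient series.
3. Place the tubes in the baths, cover them to exclude light, and take a starting sample.
4. Sample again after one, two and three hours, following the timetable of the practical.
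5. Add the colorimetric nitrite reagents, let all samples develop for the same time at room temperature, and read them against standards made in the same medium. Dilute any sample that exceeds the highest standard.
6. Subtract each tube's starting concentration from its three-hour concentration, and average the three tubes from each bath. Dividing by three hours gives the mean production rate, while the intermediate readings show the time course that students will plot.

**Solution.** Pick the bath with the largest mean increase. If that is 24 °C, write 24 °C into the class handout as the assay temperature and set the baths to it for every session.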